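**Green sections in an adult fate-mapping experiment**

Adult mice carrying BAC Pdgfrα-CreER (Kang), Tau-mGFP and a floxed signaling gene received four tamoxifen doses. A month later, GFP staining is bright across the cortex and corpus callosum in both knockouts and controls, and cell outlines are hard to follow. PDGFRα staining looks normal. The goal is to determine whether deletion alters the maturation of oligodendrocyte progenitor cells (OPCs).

**Likely cause.** Suspect the combination of driver and reporter. Kang is OPC-specific with Rosa26-YFP, yet can give extensive, seemingly nonspecific signal with Tau-mGFP. This has not been broadly replicated, and neither the labeled cell types nor the dependence on tamoxifen is known. Your own vehicle controls can test the latter.

**What is unlikely to help.** Cutting back to one dose or harvesting on day 7 can leave the same pattern. The useful change is a different driver.

**Remedy.**

1. Rebuild the tracing cross with Rivers Pdgfrα-CreERT2, accepting recombination in around half of OPCs rather than around nine in ten. Consult the source records, because a cage card may not distinguish these lines.

2. Hold off on full cohorts until GFP and PDGFRα staining shows separate lineage cells on both day 7 and day 30. Process Cre-negative and vehicle-only animals in the same pilot.

3. Score three GFP-positive classes. OPCs express PDGFRα, premyelinating cells have neither PDGFRα nor internodes, and myelinating cells have internodes. By day 30, expect roughly a fifth of labeled cells to be myelinating in motor cortex, and three fifths in corpus callosum. Fate and internode comparisons require matching fractions of labeled OPCs between genotypes.

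4. Determine gene loss without relying on GFP. Given a functional readout, the Rivers deleted fraction is approximately F × R ÷ K, where F is the Kang deleted fraction, and R and K are the mean reductions with Rivers and Kang. Undeleted OPCs can mask a phenotype.

5. Back up the finding, above all a negative one, in Kang mice bred without Tau-mGFP. Add EdU to their drinking water (0.2 mg/mL) for about 24 days, beginning on day 7. Make sure OPC labeling is nearly complete, and compare EdU-positive, CC1-positive cell densities in knockouts and controls. Kang also remains the driver for measuring OPC density and survival.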